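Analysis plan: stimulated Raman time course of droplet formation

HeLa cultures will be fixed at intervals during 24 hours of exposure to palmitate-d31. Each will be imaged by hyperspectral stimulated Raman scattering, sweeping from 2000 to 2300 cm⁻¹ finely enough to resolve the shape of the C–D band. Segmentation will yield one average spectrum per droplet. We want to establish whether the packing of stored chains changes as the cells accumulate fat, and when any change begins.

Late droplets may develop an ordered band that palmitic acid-d31/oleic acid blends cannot match, so that calibration could distort the time course. We will instead image dried DOPC/DPPC-d62 phospholipid spots, at ratios from 0 to 8, with identical sweep settings. Each droplet will be assigned the ratio whose interpolated spectrum fits best, with background included, and this index will be plotted against time.

Heavily loaded droplets should approach pure DPPC-d62, and any peaking at still lower wavenumber will count as out of range. Transfer to this instrument needs checking, so we will first overlay early and late droplets on the standards.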